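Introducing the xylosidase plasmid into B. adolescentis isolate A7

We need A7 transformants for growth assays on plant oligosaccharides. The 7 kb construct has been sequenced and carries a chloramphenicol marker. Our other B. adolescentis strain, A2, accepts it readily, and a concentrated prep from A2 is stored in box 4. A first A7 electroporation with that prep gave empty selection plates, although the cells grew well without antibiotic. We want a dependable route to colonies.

Concluding from those plates that A7 rejects the construct would be premature. A2's methylation may protect nothing in A7 and may even lower the yield below that of unmethylated plasmid.

1. Produce fresh plasmid in dam⁻ dcm⁻ E. coli. This is the most important change, since we lack an A7-derived donor and have no evidence that A2 matches.
2. Prepare a single batch of A7 cells, so that differences in competence cannot masquerade as differences between preps.
3. Electroporate three aliquots with 1 µg of the new prep and three with 1 µg from box 4. Mismatch penalties are poorly characterized, so ours must be measured.
4. Pulse aliquots without DNA too, to expose background growth on chloramphenicol.
5. Report colonies/(µg × fraction plated), which makes different plating volumes comparable. Return to box 4 only if it outperforms the new prep in A7. Success in A2 does not predict this.
6. If both fail, check replicon compatibility, which DNA source cannot repair. Then consider removing A7's restriction sites from the construct.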